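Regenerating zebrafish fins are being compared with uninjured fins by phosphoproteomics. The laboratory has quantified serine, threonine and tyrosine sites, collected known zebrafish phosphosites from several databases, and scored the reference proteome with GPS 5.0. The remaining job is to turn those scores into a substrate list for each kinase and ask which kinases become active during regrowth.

A predictor scores each site against each kinase model, and a cutoff turns the scores into sets. The similarity of two sets is their Jaccard index, J, the intersection size divided by the union size.

If independent models select fractions p and q of sites, they share about pq, giving J ≈ pq/(p + q − pq). For equal fractions, this reduces to p/(2 − p), which falls as the sets shrink. That is why strict cutoffs seem safe.

Real models, however, learn from annotated substrates and may all score the same well-studied sites highest. If two sets share a core of c such sites and each has u others of its own, J = c/(c + 2u). Tightening now reduces u, and J climbs. On human data, GPS 5.0 tyrosine sets do converge with stringency, even between distant families, although training bias is an unproven explanation. For zebrafish, the direction needs measuring.

1. Take unfiltered scores from the one reference proteome and keep known phosphosites. Separate the kinase classes, and analyse any additional predictor independently, without demanding consensus.
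2. Cut tyrosine predictions at false-positive rates of 15%, 9% and 4%, and serine/threonine predictions at 10%, 6% and 2%.
3. At each level, count kinases with J of about 0.5 or more with another kinase, and compare J with the independent baseline. This count drives the decision.
4. Connect overlapping pairs in a network and see whether clusters match families.
5. Count kinases per site at high stringency. Group sites by number of database listings, and compare adjacent groups using Kolmogorov-Smirnov tests. Rising counts suggest study bias.
6. If tightening increased overlap, remove the most connected sites and recalculate. A drop supports a common core.
7. Adopt the cutoff with the least overlap and acceptable coverage, provisionally low for tyrosine and high for serine/threonine. Interpret kinases that remain strongly overlapping as a group.

This establishes which kinases the fin data can distinguish. The accuracy of their predicted substrates needs separate evidence.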